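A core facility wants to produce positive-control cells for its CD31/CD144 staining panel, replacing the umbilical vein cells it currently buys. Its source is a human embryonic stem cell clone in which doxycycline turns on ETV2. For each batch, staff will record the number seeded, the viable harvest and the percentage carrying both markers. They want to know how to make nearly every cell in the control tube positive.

Choosing a rich medium to maximize growth is customary, but it overlooks the denominator. Purity equals converted cells ÷ (converted + unconverted cells), so extra cells help only if they convert. Advanced DMEM/F12-based medium gives roughly one third purity and mTeSR four fifths. Added insulin lowers it, while better survival of unconverted cells remains an unproven explanation. Therefore, feed insulin-free, plain DMEM/F12 with 1 µg/mL doxycycline daily for three days. Because numbers then shrink, begin nearly confluent, at 1–3 million per well in six-well plates. Expect above 95%, and confirm this for the clone.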